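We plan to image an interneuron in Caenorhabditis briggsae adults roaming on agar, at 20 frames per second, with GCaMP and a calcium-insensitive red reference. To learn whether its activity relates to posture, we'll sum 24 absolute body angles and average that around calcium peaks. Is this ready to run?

Motion artefacts are the usual objection, but your red channel lets you check those. My concern is that one number covers two behaviours, travelling and steering. Whenever one part of a sum gains as another loses, the sum understates both. Immunologists meet this when depleting dendritic cells from inflamed mouse lungs: one subset falls, another expands, and the overall count suggests failure.

In C. elegans, undulation and turning tend to trade off. I can only suspect that your species does likewise, but if so, you could dismiss a relevant neuron, even after signed or phase analyses.

Separate the modes first. Run principal component analysis on your own wild-type postures, reconstruct undulation from the first two components, and call the remainder turning. Check that the former shows travelling waves and the latter grows with path curvature. Then sum absolute angles within each mode and average around peaks during forward crawling. Opposite shifts would show that your total is hiding a change.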